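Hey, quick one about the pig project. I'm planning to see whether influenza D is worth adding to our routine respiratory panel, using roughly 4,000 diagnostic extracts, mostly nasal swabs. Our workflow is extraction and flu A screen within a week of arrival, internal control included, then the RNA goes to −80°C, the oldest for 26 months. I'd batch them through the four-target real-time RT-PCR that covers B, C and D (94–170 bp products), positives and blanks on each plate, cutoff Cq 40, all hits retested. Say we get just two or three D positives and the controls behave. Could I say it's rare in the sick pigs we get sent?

Real-time RT-PCR responds to short, intact stretches of RNA matching its primers and probe. A nearly empty result could therefore mean that the virus is scarce, or that its RNA has been damaged or goes unrecognised.

Storage is the first candidate, since fresh plate controls say nothing about old extracts. However, purified RNA generally keeps well for years at −80°C, and products of 94–170 bases tolerate considerable fragmentation. Even a tenfold loss would add only about 3.3 cycles, removing mainly borderline positives. Turning a true prevalence of 2% into three hits would require losing about 77 of 80 infections, which is implausible here. The original internal controls also argue against widespread extraction failure or inhibition. Rerunning a few of the oldest influenza A positives would cheaply confirm preservation.

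Sequence mismatch could also hide infections, but an assay aimed at a conserved influenza D region is unlikely to miss nearly all circulating strains. Conversely, if the virus were entirely absent, 4,000 reactions might still yield a few late, spurious signals. Retesting should remove most of these, and any survivors would only make the true frequency lower than reported.

Yes, the result would support calling influenza D rare in the sick pigs submitted. Two or three positives represent 0.05–0.075%, with an upper 95% limit of roughly 0.2%, somewhat higher if many samples share farms. The claim concerns detectable infection at sampling, mostly in nasal swabs, and does not measure past exposure. Such a yield would give little reason to add D to the routine panel.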